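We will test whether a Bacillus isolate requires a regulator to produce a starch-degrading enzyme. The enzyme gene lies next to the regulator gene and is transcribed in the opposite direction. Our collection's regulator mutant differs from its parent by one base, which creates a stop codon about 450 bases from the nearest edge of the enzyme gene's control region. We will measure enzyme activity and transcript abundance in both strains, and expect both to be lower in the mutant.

A hasty report that called this strain a double mutant would discard valid evidence. That description fits a regulator knockout whose deleted interval extends into the neighboring gene or its control region. Such damage can lower enzyme output by itself, and calls for a narrower deletion. Our mutant has one substituted base far from the control region. The enzyme gene retains its promoter, binding sites and entire coding sequence, so the ordinary comparison with the parent applies. There is also no cassette to control for.

The analysis will proceed in five steps.

1. We will grow four independent cultures of each strain in the same starch-containing medium, with another usable carbon source, and sample them at matched growth stages. Each culture will count as one replicate.

2. We will measure starch hydrolysis within the assay's linear range, subtract a medium blank, and divide by culture density. Technical repeats will be averaged within each culture.

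3. We will quantify the enzyme transcript by reverse transcription and quantitative PCR, normalize it to stable reference genes, and include reactions without reverse transcriptase to detect contaminating DNA.

4. We will report each outcome as a mutant-to-parent ratio with a 95% confidence interval, calculated on the log scale. Readings below the detection limit will be reported as bounds. Transcript abundance will be the primary outcome because it bears most directly on expression.

5. We will repeat the measurements in the mutant carrying the regulator alone on a plasmid, alongside mutant and parent carrying empty vector. Restoring the regulator should reverse a defect caused by its loss.

We will use the existing mutant as it is. Reduced expression that the plasmid restores will be reported as dependence of the enzyme gene on the regulator, without a claim of direct binding.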